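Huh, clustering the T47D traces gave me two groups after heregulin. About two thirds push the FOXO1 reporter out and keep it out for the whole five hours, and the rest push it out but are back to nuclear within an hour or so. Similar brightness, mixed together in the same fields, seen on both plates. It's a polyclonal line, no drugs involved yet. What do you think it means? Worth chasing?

Yes, it's worth a couple of experiments. My best bet is a real difference in Akt signaling, perhaps through HER2/HER3 levels or feedback strength. The transient cells may activate Akt briefly or barely at all, since first-hour export after growth factor can be partly Akt-independent. Whether that happens with heregulin in T47D needs checking. Similar brightness and intermingling on both plates argue against expression or position artifacts. The main question is whether these are stable subpopulations, quite plausible in a polyclonal line, or temporary states such as cell cycle phase.

1. Start with the movies you have. Watch a dozen cells per group for tracking errors, and plot a histogram of localization at two to three hours, since clustering will split even a continuum. Compare baseline localization, nuclear size and colony edge position too.
2. Repeat with a heregulin series, say 1, 10 and 100 ng/mL, alongside IGF-1. If transient cells become sustained at high doses, that suggests differing sensitivity. A split with IGF-1 too points downstream of the receptors.
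3. In that run, pretreat separate wells with MK2206 or ipatasertib. A transient that survives both probably reflects other kinases. Also add 1 µM MK2206 to some wells at two hours. Prompt nuclear return confirms that sustained export needs Akt. Fix the others and stain for pAkt and HER3, matching cells to their traces. High pAkt in transient cells would suggest something overriding Akt at FOXO1, such as stress signaling.

If the split holds up, derive a dozen clones. Clones favoring one response indicate heritable differences, while clones that each recreate the mixture indicate switching states.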